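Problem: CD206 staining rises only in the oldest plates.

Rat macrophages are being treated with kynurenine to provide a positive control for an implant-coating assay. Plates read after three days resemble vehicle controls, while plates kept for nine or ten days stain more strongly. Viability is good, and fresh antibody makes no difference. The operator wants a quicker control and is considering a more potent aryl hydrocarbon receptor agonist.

Cause: A metabolite left with living cells for days exposes them to its products as well. Macrophages convert kynurenine into quinolinate, the likely driver of a late CD206 rise. Its proposed route runs through NMDA receptors and loss of Foxo1, which releases PPARγ. A stronger agonist for kynurenine's own receptor could miss that route entirely.

Decisive check: Split one cell preparation among vehicle, kynurenine and quinolinate, starting at 20 µM for both metabolites. Repeat all three with the kynurenine 3-monooxygenase inhibitor UPF648. Read CD206 around days 6 and 10, and measure quinolinate in cells and medium by mass spectrometry. Conversion explains the delay if the inhibitor lowers quinolinate and removes the kynurenine response, while supplied quinolinate acts earlier and remains effective.

Remedy: With that pattern, adopt quinolinate as the control, still allowing up to about a week. If quinolinate levels do not fall, fix the inhibition before interpreting the staining. If the cells make none, or respond despite confirmed inhibition, investigate direct signaling or other kynurenine products. These timings come mainly from mouse cells, so establish your own for rat cultures.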